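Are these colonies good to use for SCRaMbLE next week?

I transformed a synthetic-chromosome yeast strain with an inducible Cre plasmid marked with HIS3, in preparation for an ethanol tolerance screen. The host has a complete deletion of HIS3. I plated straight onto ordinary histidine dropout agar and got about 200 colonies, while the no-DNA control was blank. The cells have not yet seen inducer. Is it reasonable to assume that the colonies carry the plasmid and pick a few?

It is, so restreak a few on dropout agar and carry on. A blank control gets overinterpreted when people induce Cre, select under stress, and assume that the survivors are rearranged, although many may have escaped recombination. You have neither induced nor applied stress. Your cells need the plasmid's HIS3 to grow, so the plate selects directly for what you are claiming. Selection for a Cre activity reporter and genotyping of survivors belong to the later ethanol screen. Today's transformation can be read in the normal way.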